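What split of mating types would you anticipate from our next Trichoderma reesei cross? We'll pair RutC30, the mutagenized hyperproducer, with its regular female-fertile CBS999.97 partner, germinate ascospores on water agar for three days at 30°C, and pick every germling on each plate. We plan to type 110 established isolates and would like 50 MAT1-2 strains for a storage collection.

Favouring fast growers is the usual objection, but taking every germling deals with that.

What remains is that even complete picking samples only the living. When a parent has accumulated mutations and chromosome rearrangements, some of its offspring can be lost before anyone sees them, depleting the alleles they carried.

With your two strains, the deficit is known to fall on MAT1-2. Spore death is the probable reason, though it is unconfirmed. Expect about 30 MAT1-2 and 80 MAT1-1, leaving your collection some 20 strains short.

Viable progeny of this pair depart from 1:1, and the MAT1-2 bias reported for high producers is just a rise above that low background. Base the numbers on the frequency in the whole population, about 0.27. Fifty strains call for 185 isolates on average, 224 for 95% assurance, or 277 at a cautious 0.22. I would establish at least 224, dividing by your establishment rate to decide how many germlings to pick.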